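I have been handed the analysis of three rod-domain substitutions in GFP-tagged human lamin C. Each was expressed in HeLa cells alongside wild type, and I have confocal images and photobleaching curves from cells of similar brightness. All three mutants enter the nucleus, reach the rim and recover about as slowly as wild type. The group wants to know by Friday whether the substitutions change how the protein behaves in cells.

Ordinarily I would compare localization and recovery directly with wild type, which can mislead when a farnesyl anchor holds a poorly assembling lamin at the envelope. Such lamins need every construct tested with and without farnesylation. These constructs are lamin C, though, which has no CaaX motif and is never farnesylated, so the direct comparison stands. I will calculate mobile fractions as (plateau − postbleach)/(prebleach − postbleach) and compare rim with rim. If they agree, I will report no detectable change in localization or mobility in cells that still contain their own lamins.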